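Yeast prion aggregates go on capturing soluble protein after protein synthesis is stopped. With stable prion variants, the soluble pool therefore shrinks. A mutant that frees extra protein from the aggregates may merely hold that pool level, and seem to do nothing until its after/before ratio is compared with wild type's. In general, a level fed by one process and drained by another cannot report on either alone.

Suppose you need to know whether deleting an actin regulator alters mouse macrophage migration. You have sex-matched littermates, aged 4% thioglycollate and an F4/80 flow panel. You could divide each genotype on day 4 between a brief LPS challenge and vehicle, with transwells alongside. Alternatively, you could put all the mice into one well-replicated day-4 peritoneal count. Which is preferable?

The lavage count corresponds to the soluble pool, recruitment to release, and emigration to capture. Halve both recruitment and the per-cell exit rate, and the steady count is unchanged, however many mice you use. Unlike a yeast culture, a mouse gives only one terminal sample, so the ratio must come from separate animals.

Choose the challenge. Normal accumulation can conceal defective migration, plausibly because slow cells both enter and leave slowly.

1. Inject 1 mL thioglycollate intraperitoneally.
2. On day 4, randomize each genotype to 1.25 µg LPS in 250 µL or PBS, using a batch that clearly lowers wild-type counts.
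3. Lavage after four hours and count live macrophages, excluding eosinophils.
4. Compare LPS/PBS ratios between genotypes. A higher mutant ratio suggests impaired exit.
5. Regardless of the counts, run 18-hour transwells on LPS-naive cells, with and without 10 ng/mL MCP-1.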